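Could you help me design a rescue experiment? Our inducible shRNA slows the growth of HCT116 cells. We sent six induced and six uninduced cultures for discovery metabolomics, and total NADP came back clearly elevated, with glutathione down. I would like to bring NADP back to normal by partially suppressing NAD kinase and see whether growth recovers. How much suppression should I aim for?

First remeasure NADP in fresh cultures, because you may be about to lower a pool that is already low. Discovery profiling can invert this comparison despite good controls. Both cofactors degrade and interconvert during ordinary handling, and your glutathione drop could make losses unequal. That mechanism is plausible but unproven.

Set up five wells per condition, with extras for protein and recovery. While they grow, see whether NADP precursors and pentose phosphate metabolites in your existing data contradict a rise. Continue either way.

Replace the medium with cold 40:40:20 acetonitrile:methanol:water plus 0.1 M formic acid. Allow three minutes on ice, then protect NADPH by adding 9 µL of 15% ammonium bicarbonate per 100 µL. Spin cold and run same-day targeted LC-MS with separate, fresh curves, ideally using labeled standards added at extraction.

Spike each form separately into the solvent for extra wells. Check for conversion and calculate (spiked − unspiked) / added. Any recovery gap between conditions must be much smaller than your effect.

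Then compare summed moles per unit protein. Titrate NAD kinase down only if the rise holds. If the pool falls, your rescue should raise it.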